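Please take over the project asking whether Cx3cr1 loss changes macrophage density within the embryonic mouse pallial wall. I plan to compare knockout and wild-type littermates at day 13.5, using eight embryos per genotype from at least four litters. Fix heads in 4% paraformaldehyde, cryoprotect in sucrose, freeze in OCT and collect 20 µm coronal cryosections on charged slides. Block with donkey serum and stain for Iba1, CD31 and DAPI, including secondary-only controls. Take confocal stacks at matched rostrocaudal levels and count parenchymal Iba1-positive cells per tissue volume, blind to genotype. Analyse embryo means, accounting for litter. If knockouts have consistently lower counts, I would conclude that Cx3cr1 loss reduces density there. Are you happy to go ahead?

What gets counted here is an Iba1-positive cell body, so my first question is whether knockouts could give fewer counts while holding the same number of macrophages. That would require Iba1 to fall below detection. It is conceivable, but Iba1 is a standard marker of these cells at this age, and its detection does not depend on the deleted receptor. Confocal stacks with DAPI also let me count nucleated bodies, so altered branching should have little influence.

Could something else supply the signal? Meningeal, choroid plexus and ventricular macrophages also express Iba1, but the count is restricted to parenchyma. Sectioning whole heads preserves those boundaries, and CD31 helps distinguish cells within vessels. Embryonic red cells can autofluoresce, but the secondary-only controls should expose that. If the null allele is a GFP knock-in, ordinary channel selection keeps it out of the Iba1 measurement.

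I also wonder about cells lost during processing. Loosely attached ventricular macrophages could wash off cryosections, which would matter for a study of entry routes. Cells embedded in the wall should stay put, and those are the subject here. Sparse, uneven distribution and rapid developmental change are reasonably handled by matched levels, littermates and embryo means. Dividing by volume accounts for differences in the amount of wall sampled, and cut cells at section faces should affect both genotypes similarly.

Finally, lower density could reflect altered entry, survival, proliferation or positioning, but the proposed conclusion does not claim a mechanism or a loss across the whole brain.

I am happy to go ahead as planned. The remaining risks look small, and I am fairly confident that consistently lower counts would support reduced macrophage density in the pallial wall at day 13.5.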